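# A curated 16S label can span two genera

Among closely related bacteria, one group in a curated 16S rRNA database can mix sequences from inside and outside a genus. In the freshwater ARB database, the Comamonadaceae "tribe" Lhab-A2, a group meant to sit below genus level, contains two separate lineages: LimD, which falls within *Limnohabitans*, and GKS16, which is related to *Polaromonas*. For this tribe, the usual approach of adopting the nearest reference's label therefore cannot establish the genus, even with a perfect match. Counting all of Lhab-A2 as *Limnohabitans* includes any GKS16 sequences in your sample.

The likely reason is that 16S differs too little between these genera, although alignment errors may also contribute. Trees built in ARB from partial sequences of these bacteria can shift with sequence length, and realignment appears to help, though the evidence for both is thin. Bootstrapping or switching tree algorithms does not test the underlying alignment.

When the genus matters, a workable approach is to place your sequences among named relatives:

- Gather the tribe's references, and add named members of *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. A tree cannot show affinity to an omitted genus.
- Realign the references together with your sequences, for example with MAFFT, rather than relying on ARB's built-in aligner.

As a check, build one bootstrapped tree from that alignment and see whether each Lhab-A2 sequence joins LimD or GKS16. LimD is defined only by environmental sequences, so mark it with clones FukuN55 and PIB-25, and mark GKS16 with clones GKS16 and JEG.e1. Weak support leaves a sequence undecided.

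Probe target sites offer corroboration if your reads cover them. LimD carries both the R-BT065 and Rho-BAL47 targets, whereas GKS16 lacks both. Absence of R-BT065 alone does not exclude *Limnohabitans*, because its LimA lineage also lacks that target.

The mixed label is known for one tribe in one database version. Whether it extends to later releases, other databases or other taxa isn't established, nor is how well this approach resolves short amplicons. In that version, the Lhab-A1 and Lhab-A3 labels hold at genus level, while the membership of Lhab-A4 remains unresolved even after realignment.

By default, accept Lhab-A1 and Lhab-A3 as *Limnohabitans*, and report Lhab-A2 and Lhab-A4 as Comamonadaceae with their tribe labels. Keep Lhab-A4 out of *Limnohabitans* totals, and add an Lhab-A2 sequence only when its own placement supports that genus.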